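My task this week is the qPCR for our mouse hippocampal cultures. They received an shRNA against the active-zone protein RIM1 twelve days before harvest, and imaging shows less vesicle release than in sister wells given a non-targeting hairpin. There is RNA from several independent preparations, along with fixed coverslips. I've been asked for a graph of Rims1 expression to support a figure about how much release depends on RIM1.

A quick Rims1-only graph could make a loss of several proteins look like a loss of one. In fly motor neurons, chronic knockdown of an active-zone gene can deplete partners almost as strongly as targeting them does. I can't assume those transcript changes occur in mouse cultures, but off-target predictions won't tell me, so I'll measure them.

I'll put Unc13a, Rimbp2, Cacna1a and Cacna1b beside Rims1 as main readouts. For each, I need E^(control Ct − knockdown Ct), E being amplification per cycle, divided by the geometric mean of that value for stable references. Variation among preparations will show whether I have enough to resolve a 30–50% fall. I'll write "preserved" only where the confidence interval rules out a meaningful reduction.

The coverslips let me check partner protein at active zones, starting with Munc13-1. If anything else is down, the legend must describe a combined perturbation. I'd then ask for a non-overlapping shRNA to check specificity, and for restoration of the partner to see how much release returns.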